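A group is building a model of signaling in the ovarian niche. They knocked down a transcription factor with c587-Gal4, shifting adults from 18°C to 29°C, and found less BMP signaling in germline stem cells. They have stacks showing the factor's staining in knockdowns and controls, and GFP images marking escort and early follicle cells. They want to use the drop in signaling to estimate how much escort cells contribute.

The driver is c587, whose RNAi can reach GFP-negative cap cells even after cool rearing, and cap cells are a major source of BMP. Weak Gal4 activity or earlier larval expression probably explains this reach.

Suppose, for illustration, that contributions add linearly. Let w be each population's factor-dependent contribution and f its fraction of protein remaining. Then:

Signal lost = w(escort)[1 − f(escort)] + w(cap)[1 − f(cap)] + w(follicle)[1 − f(follicle)].

Reading the territory from GFP sets f(cap) to one, so any cap cell effect gets credited elsewhere. With a strong hairpin, expect all three fractions to be below one.

Evidence for cap cell loss is qualitative and limited to few proteins, so measure each f. Identify cells by anatomy and PZ1444, use the signaling experiment's temperature schedule, and divide background-subtracted knockdown intensity by the corresponding control value for the same cell type. Confirm with another hairpin.

One equation still cannot determine several unknown weights. Report a combined effect until another driver or cell-specific rescue, validated by staining, isolates the escort term.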